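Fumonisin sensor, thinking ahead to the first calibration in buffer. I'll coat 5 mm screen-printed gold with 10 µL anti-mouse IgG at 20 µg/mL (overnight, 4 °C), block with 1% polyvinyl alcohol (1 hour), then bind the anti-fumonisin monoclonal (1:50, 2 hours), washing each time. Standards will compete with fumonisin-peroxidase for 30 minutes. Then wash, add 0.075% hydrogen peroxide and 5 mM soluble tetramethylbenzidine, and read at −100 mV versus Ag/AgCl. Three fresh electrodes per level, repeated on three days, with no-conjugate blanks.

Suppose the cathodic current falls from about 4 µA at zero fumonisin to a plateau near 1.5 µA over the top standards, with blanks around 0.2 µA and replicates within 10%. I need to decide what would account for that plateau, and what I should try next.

The no-conjugate blank shows that the electrode, peroxide and tetramethylbenzidine together contribute only about 0.2 µA. The remaining 1.3 µA at the plateau, about a third of the 3.8 µA net maximum, therefore depends on peroxidase that stays on the electrode despite excess fumonisin.

One possibility is incomplete competition, because the antibody may bind the conjugate more tightly than free fumonisin. That usually shifts the curve towards higher concentrations, however, and the current should still be falling across the top standards. A flat plateau over a wide concentration range argues against it.

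The other possibility is that conjugate sticks outside the antibody's binding sites. Screen-printed gold is rough and readily adsorbs protein, and polyvinyl alcohol may leave gaps on it or on the surrounding surface. Enzyme turnover allows a small adsorbed amount to give a substantial current, which free fumonisin cannot displace. The blanks cannot reveal this because they contain no enzyme, and reproducible adsorption would still give close replicates.

Nonspecific conjugate adsorption is the likeliest explanation. The next experiment should use coated, blocked electrodes with the monoclonal omitted or replaced by irrelevant mouse IgG, exposed to the usual conjugate with and without the top standard. About 1.5 µA in both would confirm it. In that case, add roughly 0.05% Tween 20 to the conjugate diluent and washes, compare casein or albumin blocking, and titrate the conjugate down. If those controls instead read near 0.2 µA, the residual binding is antibody-dependent, and higher standards with less conjugate are the next step.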